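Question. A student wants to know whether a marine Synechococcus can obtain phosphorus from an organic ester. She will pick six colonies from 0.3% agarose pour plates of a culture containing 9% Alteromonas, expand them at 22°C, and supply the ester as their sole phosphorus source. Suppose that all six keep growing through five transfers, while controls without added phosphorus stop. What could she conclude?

Model answer. Stored phosphorus is the familiar objection, but repeated transfers and the failed controls dispose of it. The weaker link is crediting one species with an activity because the culture began as one colony. Colonies in soft gels often include other organisms, probably because these swim in, and any that help the founder grow are easily carried forward.

Alteromonas could have accompanied all six picks and could be releasing phosphate from the ester. She can conclude that the cultures obtain phosphorus from it, but may be wrong to assign the ability to Synechococcus. Agreement among six lines with the same history doesn't help.

She needs pure clones, raised without losing the bacterial support that lone cells often require. She should seed 0.3% agarose medium with 100,000 living helpers per mL and add a 0.2 µm filter, which passes solutes while holding back cells. She should then spot 10 µL drops containing about one cyanobacterium and leave them in a laminar flow hood until completely dry, usually 30–60 minutes, to prevent swimming. Colony numbers close to the input support clonality. The ester test should then be repeated on lines that leave marine broth clear for three days and show no SYBR-stained cells without chlorophyll.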